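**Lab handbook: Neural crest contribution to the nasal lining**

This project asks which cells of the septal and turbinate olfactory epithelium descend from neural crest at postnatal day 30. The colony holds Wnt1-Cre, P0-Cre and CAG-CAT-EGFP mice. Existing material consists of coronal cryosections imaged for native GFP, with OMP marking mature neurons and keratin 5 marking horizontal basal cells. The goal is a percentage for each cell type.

1. **Breed P0-Cre to ROSA26-lacZ at the outset, and score neurons in that cross.** It labels a subset of receptor neurons. CAG-CAT-EGFP can leave that whole class blank among labelled neighbours under either driver, so agreement between drivers does not exclude a contribution. Keep the EGFP animals for comparison.
2. **Cross each reporter to a germline Cre.** At day 30, divide labelled marker-positive cells by all marker-positive cells for each type. Wherever the result is well below 100%, record negatives as uninformative, because even a recombined allele goes unseen there.
3. **Establish that the reporter recombines when the driver acts.** Step 2 tests only expression after early recombination. For any late or inducible driver, add a control Cre acting at that stage and retain a ROSA26-targeted comparison.
4. **Detect both reporters with antibodies.** Comparing native GFP with amplified staining confuses reporter behaviour with sensitivity. Anti-β-galactosidase with tyramide amplification is compatible with OMP staining. Take thresholds from Cre-negative tissue processed identically.
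5. **Cover the septum and turbinates from front to back.** Large blank stretches separate labelled clusters. Tabulate fractions by animal, cell type and reporter.
6. **Flag labelled basal cells under uniformly blank neurons.** Progenitors without their expected progeny suggest reporter failure.
7. **If reporters disagree, sort the blank cell type for genomic PCR.** A recombined allele points to failed expression or detection. An intact allele does not exclude past Cre exposure, because a reporter can resist recombination.
8. **Verify positives.** Label records only Cre activity, so put Wnt1-Cre on the validated reporter, look for local Cre expression and ideally trace without Cre. Do not use P0-Cre to assign ensheathing cells, which express P0.

The reporter difference is qualitative, rests on one driver and has no proven mechanism. Findings elsewhere are mixed, so confirm it in our colony through steps 1 to 4.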